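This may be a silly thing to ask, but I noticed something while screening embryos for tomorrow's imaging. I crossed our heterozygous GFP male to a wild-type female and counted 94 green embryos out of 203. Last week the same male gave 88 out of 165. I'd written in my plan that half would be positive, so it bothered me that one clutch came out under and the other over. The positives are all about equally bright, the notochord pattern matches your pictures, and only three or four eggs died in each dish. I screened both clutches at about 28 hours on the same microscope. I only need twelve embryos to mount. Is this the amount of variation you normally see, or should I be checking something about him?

Yes, that's normal variation, and there's nothing to check about him. Your clutches were 46% and 53% positive, and at these sizes chance alone will usually give anything from about 43% to 57%. Together they make 182 out of 368, or 49.5%, just what you'd expect from a heterozygous male with a single insertion locus.

Go ahead and pick your twelve for tomorrow, plus a few spares in case any get damaged or sit badly during mounting.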